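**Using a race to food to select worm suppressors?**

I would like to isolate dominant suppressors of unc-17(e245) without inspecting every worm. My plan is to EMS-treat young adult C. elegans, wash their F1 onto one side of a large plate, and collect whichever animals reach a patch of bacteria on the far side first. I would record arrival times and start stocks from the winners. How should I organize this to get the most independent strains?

**Best answer**

The race is a reasonable way to find candidates, but change the age of the animals you mutagenize. With young adult parents, most of the fertile F1s that look suppressed will give you no line. Use L1 to L3 parents and they will nearly always transmit.

A longer or harder race is no substitute. The likely trouble is that those F1s are mosaic, carrying the suppressor in the tissues that get them across the agar but lacking it in the cells that make eggs and sperm. Arrival time tells you nothing about that.

Here is how I would run it.

1. Collect eggs by bleaching gravid hermaphrodites, and hatch them in M9 overnight. Without food the larvae arrest together at L1.
2. Feed them until they are at the stage you want, going no later than L3.
3. Give them 4 hours in 0.05 M EMS, then wash well. If you go with L1s, start with extra parents, since you will lose about a third of each brood.
4. Split the treated larvae among lots of numbered plates and let them reproduce.
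5. Race each plate's F1 separately. Mutant siblings are common, and if you pool everything you will not know whether five winners represent five mutations or one. Credit each source plate with one independent line at most.
6. Put every winner that really does move well on its own plate, and look at its offspring before giving it a strain name.

If about three-quarters of those offspring move well, you have the usual heterozygote, so single some to obtain a homozygous stock. If they all move well, the winner was already homozygous and you can freeze the line. If none do, throw the plate out.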